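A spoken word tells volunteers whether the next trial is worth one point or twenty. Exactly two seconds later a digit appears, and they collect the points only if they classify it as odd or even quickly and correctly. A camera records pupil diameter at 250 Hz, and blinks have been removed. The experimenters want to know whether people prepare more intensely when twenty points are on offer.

Suppose extra effort begins just before the digit, adding k to the dilation rate. After u seconds of widening, size has gained only ku. Because the pupil lags, u is small at onset, so baseline-corrected means can miss an effect already present in the rate.

Therefore estimate the rate directly. For each participant and reward, regress diameter p on time t from −0.7 to +0.3 seconds around the digit, before cognitive responses to it emerge:

slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)².

End at +0.2 if brightness changes. Steeper twenty-point slopes suggest greater preparation. These boundaries are provisional, so check nearby ones.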